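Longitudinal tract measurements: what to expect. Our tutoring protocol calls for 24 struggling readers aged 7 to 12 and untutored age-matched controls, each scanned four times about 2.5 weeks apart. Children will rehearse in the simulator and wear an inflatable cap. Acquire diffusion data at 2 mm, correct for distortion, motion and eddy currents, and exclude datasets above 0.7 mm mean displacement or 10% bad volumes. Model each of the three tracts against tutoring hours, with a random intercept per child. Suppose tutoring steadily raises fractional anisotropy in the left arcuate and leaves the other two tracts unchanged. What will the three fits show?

Let's ask what separates a late scan from an early one besides tutoring. Children may settle with practice or fidget with boredom, and motion can bias fractional anisotropy. Because tutored children return for more scans as their hours rise, we can't assume the controls cancel this, especially if struggling readers move differently.

To mislead us, though, motion would need a steady trend across visits that leaves a bias comparable to the tutoring effect. Rehearsal takes away much of the first-visit novelty, the cap restrains movement, and correction and exclusion deal with most of the rest. We should be left mainly with scatter. A substantial motion bias would also tend to affect several tracts, so it is unlikely to imitate a selective arcuate change. We can check by adding each scan's displacement as a covariate.

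The children also grow older as their hours accumulate. But four scans span only about 7.5 weeks, over which normal maturation adds roughly 0.001 or less to fractional anisotropy. That would matter only for a very small tutoring effect, and the controls let us estimate it.

Finally, controls all sit at zero hours and may start with different anisotropy. A random intercept doesn't remove that difference perfectly, so some could leak into the slope. However, stable differences between children are usually much larger than rescan noise, so with four scans each, the fit draws almost entirely on change within children. Centring hours within each child would remove the small remainder.

So we expect a positive slope against tutoring hours in the left arcuate and slopes near zero in the other two tracts, with controls staying essentially flat. Whether the arcuate slope reaches significance depends on its size relative to rescan noise, but the design should recover the supposed pattern.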